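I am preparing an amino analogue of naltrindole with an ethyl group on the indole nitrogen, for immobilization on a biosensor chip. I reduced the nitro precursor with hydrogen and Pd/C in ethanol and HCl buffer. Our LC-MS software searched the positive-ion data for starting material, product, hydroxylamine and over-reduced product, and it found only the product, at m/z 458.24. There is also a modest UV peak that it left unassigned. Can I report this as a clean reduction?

Calling it clean could hide a second amine that your search never included. Hydrogenating a phenolic morphinan in HCl can give a monochlorinated product, even though hydrogen and Pd/C often remove aryl chlorine. The evidence is qualitative and limited to one substrate, so you need to establish whether it happened to yours.

1. Add 33.96 to your product ion to allow for replacement of hydrogen by chlorine. Extract the resulting mass, m/z 492.20, and see whether it lines up with the unassigned UV peak.

2. Extract 494.20 as well. For one chlorine, it should coelute with 492.20 at about one-third the intensity, normally away from the main product. Stay in positive mode, because a chloride adduct of the ordinary amine gives the same nominal pair in negative mode.

3. Read the full spectrum under every remaining peak. Confirm the software's findings for nitro compound at 488.22, hydroxylamine at 474.24 and over-reduced material at 460.26. Use the UV areas for a rough estimate of each impurity.

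4. If you find the chlorinated compound and need its position, isolate it for proton NMR. The probable site is C-1 or C-2 of the phenol ring. Either would leave a one-proton singlet in place of the two protons near 6.6–6.7 ppm. Integrate it, since the parent's two protons can also look like a singlet.

5. Remove that compound before immobilization, because its amine can attach to the chip too.

The change that matters most for later batches is leaving out HCl. Hydrogenate the free base in an acetic acid system, as the hydrochloride salt would reintroduce chloride. Raney nickel with hydrazine in ethanol is another good option. For this batch, report that the starting material was consumed, and hold off on claiming purity until the extra peak is assigned.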